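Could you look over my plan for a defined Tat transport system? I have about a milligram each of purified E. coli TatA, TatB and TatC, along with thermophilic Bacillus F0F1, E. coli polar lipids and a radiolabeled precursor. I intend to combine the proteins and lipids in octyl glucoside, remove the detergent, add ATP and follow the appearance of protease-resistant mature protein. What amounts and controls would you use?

Combining the translocase, a proton pump and phospholipids is the natural plan, but it yields essentially no transport because it omits MPIase. This inner-membrane glycolipid seems to capture precursors before TatC inspects them. Commercial lipids will not reliably provide it, so obtain MPIase purified from E. coli before you start. Your detergent is fine.

1. Sonicate 13 mg of polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol. Dissolve in 5% octyl glucoside on ice for 15 minutes.
2. Stir with 200 mg of Bio-Beads SM-2 at 4°C for 30 minutes.
3. Add 1 µM F0F1, 100 µg each of TatB and TatC, and 100–1,000 µg of TatA. Mix for at least three hours at 4°C, remove the beads, and spin for an hour at 170,000 × g.
4. Make separate phospholipid liposomes with 25% MPIase and 25% dioleoylglycerol relative to phospholipid, plus a control batch with dioleoylglycerol alone.
5. Mix proteoliposomes and donors 4:1 by phospholipid, giving about 5% of each additive. Freeze, thaw and sonicate three times, then extrude at 0.4 µm. Success depends chiefly on this addition.
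6. Add precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system, and hold at 37°C for 45 minutes.
7. Digest with 0.5 mg/mL proteinase K at 25°C for 20 minutes, precipitate with trichloroacetic acid, and run a gel.

Change your readout as well. Divide all protected substrate, including the precursor band, by input, with a loading correction. A defined system may produce no mature protein despite transporting successfully.

Protection should collapse without TatABC or F0F1, with a protonophore, with a twin-lysine signal, and with detergent during digestion. Expect weak activity, similar to inverted vesicles. The recipe rests on one laboratory's work, so let your dioleoylglycerol-only batch confirm the requirement.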